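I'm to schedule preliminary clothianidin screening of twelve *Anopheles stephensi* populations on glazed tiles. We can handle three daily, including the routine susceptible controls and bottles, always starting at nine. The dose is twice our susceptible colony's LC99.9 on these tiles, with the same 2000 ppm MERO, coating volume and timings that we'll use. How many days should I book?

Time of day can affect susceptibility, but every run starts at nine.

Everything hangs on one preset dose, and a dose can lose its meaning outside the conditions in which it was set. Clothianidin with MERO is much weaker on tiles than in bottles, for unknown reasons, so an imported bottle dose would create false resistance and cost me weeks of recalibration.

Ours, however, was derived on these very tiles, with identical adjuvant, volume and timings. Whatever potency the format loses is already included, and I can schedule normally.

Twelve populations at three a day need four exposure days. I'll book Monday to Thursday, plus Friday morning for the last 24-hour count.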